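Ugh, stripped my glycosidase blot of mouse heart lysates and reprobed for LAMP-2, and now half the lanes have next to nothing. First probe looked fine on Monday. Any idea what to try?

Stripping may have taken protein off the membrane, but first check which lanes went faint. If they're all the glycosidase-treated ones and Monday's probe was a different antibody, my bet is that your LAMP-2 antibody binds poorly once the glycans are gone. Check the clone, because rat GL2A7 can go blank on mouse LAMP-2 after PNGase F, though this varies between labs. Look around 40 to 50 kDa too, since that's where LAMP-2 lands after PNGase F, and make sure that region wasn't trimmed off. If it's empty, try an antibody against the cytoplasmic tail, bearing in mind that these are usually isoform specific. A shifted band with that antibody confirms that the protein is there and your usual one has stopped recognizing it.

If the weak lanes don't follow treatment, or the same antibody saw them on Monday, the strip or reprobe is the likely culprit. A total protein stain is the quickest check, although blocking can make Ponceau harder to read. Protein missing from those lanes means you need a new gel, because more antibody won't bring it back.

If the protein is still there and the weak lanes sit together, suspect drying, poor antibody coverage or leftover stripping buffer. Rewet the membrane briefly in methanol if it's PVDF, rinse in water and give it four ten-minute washes in TBST. Block for an hour, then rock it overnight at 4 °C in enough fresh primary to move freely. Fresh secondary and a more sensitive ECL substrate give you the best chance of a rescue.

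For anything you want to quantify, I'd rerun it, since stripping losses are rarely even. Load 20 to 30 µg per lane with each mock beside its digest, image total protein and probe for LAMP-2 first, using an antibody that recognizes the deglycosylated protein. Run a duplicate gel for the other target so that neither needs stripping. Total protein is also the better loading control here, because actin and tubulin run close to deglycosylated LAMP-2. If your primary is mouse or rat, include a secondary-only strip, as IgG heavy chain from blood in the heart can appear at 50 kDa and pass for your digested band.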